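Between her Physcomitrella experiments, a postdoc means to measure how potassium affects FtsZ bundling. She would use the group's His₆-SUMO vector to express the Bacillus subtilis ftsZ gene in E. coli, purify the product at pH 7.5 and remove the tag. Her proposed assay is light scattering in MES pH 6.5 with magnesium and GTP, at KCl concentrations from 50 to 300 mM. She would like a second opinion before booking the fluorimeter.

Acidic buffer and added potassium are a problem when the protein is Physcomitrella FtsZ1-2 or FtsZ2-1 purified from E. coli. Those two aggregate under such conditions, and even at neutral pH, so they are prepared in low-salt alkaline glycine and polymerized at pH 10 with 100 mM KCl.

Her gene, however, comes from Bacillus subtilis. That FtsZ is well established to stay soluble and assemble in conventional buffers, and it will carry no tag during the assay. Moving it to pH 10 would only make her results harder to compare with other work on the bacterial protein.

The proposal is sound. She should keep protein, magnesium and temperature constant across the KCl series, record a baseline for each cuvette, and start each reaction with the same amount of GTP. As usual, the amplitude will reflect both the amount of polymer and its thickness, with bundles scattering much more strongly than single filaments. She can book the instrument and run the series at pH 6.5 as written.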